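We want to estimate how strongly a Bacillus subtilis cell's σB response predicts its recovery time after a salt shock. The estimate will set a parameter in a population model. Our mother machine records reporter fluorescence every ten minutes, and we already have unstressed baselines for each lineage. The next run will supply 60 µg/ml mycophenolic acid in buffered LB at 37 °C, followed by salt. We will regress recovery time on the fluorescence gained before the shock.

Write each lineage's gain as A·f(t) + noise, where A is its full response and f is fractional induction. The informative variance is f²·Var(A), so when f is small, noise dominates and the correlation with recovery shrinks toward zero.

With CCCP, f reaches 0.5 in about 20 minutes and later falls. Mycophenolic acid takes about 190 minutes and then stays high. Therefore, deliver salt once a drug-only pilot shows f = (mean − baseline)/(maximum − baseline) holding above 0.9, provisionally 6–8 hours after drug arrival. Regress on the baseline-subtracted average of the last five pre-shock frames.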